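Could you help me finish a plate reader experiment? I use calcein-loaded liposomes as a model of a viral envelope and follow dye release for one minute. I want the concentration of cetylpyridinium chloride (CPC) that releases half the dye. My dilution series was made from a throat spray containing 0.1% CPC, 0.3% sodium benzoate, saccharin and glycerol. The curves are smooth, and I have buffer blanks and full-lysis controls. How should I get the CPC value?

Make a new series from pure CPC before fitting anything. Your present curve belongs to the spray and could substantially overstate how much CPC is needed. Benzoate can reduce CPC's activity, probably by encouraging micelles, and every dilution carries about seven benzoate ions per CPC molecule.

On one plate, run pure CPC, the spray, CPC plus benzoate, and CPC plus saccharin, which is also an aromatic anion. Use the spray's ingredient ratios and hold lipid, pH, osmolarity and reading time constant. Include CPC-free vehicle, and check each mixture with free calcein for effects on fluorescence.

Calculate percent release as 100 × (sample − blank) / (full lysis − blank), then fit each midpoint. The pure series gives your CPC value. An additive that raises the midpoint beyond replicate error is inhibiting it. Wells at complete lysis cannot show this, so extend the dilutions downward. Then check whether all the ingredients together reproduce the spray's curve.

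Benzoate's effect rests on limited infectivity evidence, so let these comparisons establish whether it occurs in your liposomes.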